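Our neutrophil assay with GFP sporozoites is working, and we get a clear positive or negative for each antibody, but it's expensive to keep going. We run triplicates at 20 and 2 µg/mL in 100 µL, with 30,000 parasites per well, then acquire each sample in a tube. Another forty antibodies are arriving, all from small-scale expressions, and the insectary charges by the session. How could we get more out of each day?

I'd screen each antibody in a single well at each dose, since clear yes or no results gain little from triplicates. Forty antibodies then need 2.4 million sporozoites instead of 7.2 million, plus controls. In order, I would:

1. Keep replicates for controls. Include no-antibody, isotype and positive controls on each plate, and retest hits and borderline results with a second donor.
2. Halve the reaction. Try 50 µL with 15,000 parasites and half the neutrophils, preserving concentrations and ratios. Compare it with your current format using a strong, a weak and a negative antibody, aiming for at least 2,000 neutrophil events per well. Together, these changes cut antibody and parasite use sixfold.
3. Try lower doses in that pilot. Potent CSP antibodies can drive sporozoite uptake at a few ng/mL, so add 200, 20 and 2 ng/mL. This could stretch your small expressions, though weak antibodies or other targets may still need your current doses.
4. Stay in plates. Incubate, stain and fix in 96-well U-bottom plates, then use a plate loader, next morning if your controls hold up after fixation.
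5. Fill each session. Prepare antibody dilutions the day before, and isolate neutrophils during dissection so that the parasites are used fresh.

If parasites are still limiting, screen at the lowest dose that reliably detects your weak antibody and titrate only the positives. I'd avoid 20 µg/mL alone, since potent antibodies can kill sporozoites directly at that dose and distort uptake. If high doses have ever suppressed your signal, keep two doses. A binding ELISA beforehand is worthwhile if you expect many nonbinders, and checking IgG concentrations will stop failed expressions from being scored as inactive.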